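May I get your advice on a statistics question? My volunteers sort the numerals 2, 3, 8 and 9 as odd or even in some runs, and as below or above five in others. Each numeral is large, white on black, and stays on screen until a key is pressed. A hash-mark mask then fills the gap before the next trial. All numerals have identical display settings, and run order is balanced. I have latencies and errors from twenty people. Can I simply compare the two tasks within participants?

Yes, go ahead with the paired comparison. I would worry if your mask hid some numerals more than others, because failing to see one could then point towards an answer in one task. Your numerals remain in plain view until the response, so the mask cannot hide anything the decision depends on. A detection pilot would add nothing.

Find each volunteer's median latency on correct trials for parity and for magnitude. Run a paired t-test on those values, give the difference with its confidence interval, and check that the faster task does not also produce more mistakes.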